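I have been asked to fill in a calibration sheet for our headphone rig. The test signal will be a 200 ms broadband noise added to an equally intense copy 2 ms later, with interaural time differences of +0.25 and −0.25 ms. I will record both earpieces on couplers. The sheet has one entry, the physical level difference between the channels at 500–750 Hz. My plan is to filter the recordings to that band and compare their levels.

This signal makes me pause, because one low band can be a poor guide to where people hear it. With overlapping broadband copies like these, listeners mostly pick the leading side at delays of about 0.5–8 ms, even when that band is stronger in the other ear. Predicting their answers would call for the whole spectrum and for timing cues weighted toward envelope rises.

But the sheet asks only how many decibels separate the channels between 500 and 750 Hz. That quantity is the same whichever side anyone hears, and the band contains everything I need to measure it.

I will apply each coupler microphone's calibration, run both recordings through the same band-pass filter, and take the root-mean-square pressure over the same time window. The difference is 20 log10 of the left value divided by the right. Averaging over several noise samples will steady the figure, and I should note which side leads and that positive means left.

I am going ahead with the single-band measurement and entering that number.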